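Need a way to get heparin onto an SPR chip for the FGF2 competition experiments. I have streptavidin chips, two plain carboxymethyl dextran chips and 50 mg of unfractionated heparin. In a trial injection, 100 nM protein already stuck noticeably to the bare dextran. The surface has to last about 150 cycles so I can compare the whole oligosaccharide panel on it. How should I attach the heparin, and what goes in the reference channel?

Capture heparin biotinylated at its reducing end on a streptavidin chip, with biotin-blocked streptavidin as the reference.

1. React 5 mg heparin with 5 mM aminooxy-biotin in 0.5 mL acetate, pH 4.5, containing 100 mM aniline, for 24 to 48 hours at 37 °C. Dialyze thoroughly.
2. Capture 30 to 100 RU, then block both channels with biotin.
3. Run HEPES-buffered saline with 0.05% Tween 20 and 0.1 mg/mL BSA, using 5 to 10 nM FGF2.
4. Regenerate with 2 M NaCl for 60 seconds, which should permit 150 cycles. Normalize to FGF2-only injections every ten cycles.

Most streptavidin chips also contain carboxymethyl dextran, so check reference binding first. If it persists, try 250 mM NaCl, then a planar streptavidin chip.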